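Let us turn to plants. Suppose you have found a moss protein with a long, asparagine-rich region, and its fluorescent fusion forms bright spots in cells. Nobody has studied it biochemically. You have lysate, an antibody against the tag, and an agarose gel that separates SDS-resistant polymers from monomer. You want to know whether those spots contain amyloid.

Load two portions in SDS, one left at room temperature and one boiled for about seven minutes, and take a polymer smear in either as evidence of amyloid. You may have learned that amyloid smears when unheated and dissolves when boiled. That describes familiar yeast prions, but a tougher amyloid can partly withstand boiling, or even need it to get into the gel. Heat probably breaks huge assemblies into smaller polymers, although that is unproven, and we don't know how common this is. Provided your heat-sensitive control collapses, your moss protein doesn't have to.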